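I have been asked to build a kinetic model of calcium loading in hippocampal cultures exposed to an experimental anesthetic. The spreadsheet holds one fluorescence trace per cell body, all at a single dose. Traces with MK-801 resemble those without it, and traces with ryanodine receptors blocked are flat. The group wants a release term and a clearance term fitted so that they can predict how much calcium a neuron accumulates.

Before fitting anything, I need to know whether the model also requires an entry term. Store-rich somata can produce these very traces during considerable NMDA receptor influx, which probably occurs in dendrites. Omitting it would misrepresent accumulation. I will request a dose series with separate traces for neurites, somata, and all cellular area, plus ⁴⁵Ca uptake with each blocker and its blocker-only control. Evoked uptake that MK-801 prevents would mean adding NMDA receptor-dependent entry. Until those measurements exist, I can model only the somatic signal.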